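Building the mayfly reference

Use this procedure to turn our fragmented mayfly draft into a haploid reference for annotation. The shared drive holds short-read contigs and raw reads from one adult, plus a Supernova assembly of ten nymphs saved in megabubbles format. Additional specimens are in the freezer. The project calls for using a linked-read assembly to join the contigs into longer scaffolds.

1. Set the ten-nymph assembly aside. It lists both haplotypes of phased regions, and using it as the guide can leave many or most complete BUSCOs falsely duplicated, even with clean starting contigs.
2. Sequence one specimen, export in pseudohap2 style, and select a single output file. This choice matters most, because the most redundant input predicts the result. Re-exporting a pool has not been shown to work.
3. Screen the selected file for BUSCO duplication, half-depth regions and excess length, since extra allelic copies can survive export. For length, ignore scaffolds under 250 bp and compare against a k-mer estimate from one individual, as pools can inflate estimates.
4. If the screen indicates haplotigs, run Purge Haplotigs and screen again, because purging may be incomplete. Preserve duplicates supported by depth, which may be real.
5. Scaffold, then compare BUSCO scores and length with the inputs to reveal any added copies.
6. Repeat BUSCO on the annotation with one isoform per locus, because genome mode can miss redundancy.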